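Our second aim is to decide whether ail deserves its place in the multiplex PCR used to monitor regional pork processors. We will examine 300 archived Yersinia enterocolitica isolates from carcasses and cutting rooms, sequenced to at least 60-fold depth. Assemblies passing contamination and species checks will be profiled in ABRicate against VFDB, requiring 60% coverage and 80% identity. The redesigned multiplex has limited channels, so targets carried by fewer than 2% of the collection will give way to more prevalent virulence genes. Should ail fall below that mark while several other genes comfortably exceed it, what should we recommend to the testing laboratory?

I would first ask whether a low count could be technical. At 60-fold depth, assemblies should rarely miss a short gene. Isolates can shed the virulence plasmid during subculture, which would depress yadA and virF, but ail is chromosomal and should survive archiving. Your identity cutoff should accommodate variation within the species, although it could fail if the database represents ail only by a more distant Yersinia homologue.

Suppose the count is right, then. What determined which organisms reached the archive? Carcasses and cutting rooms carry mixed populations, and these keep competing in the plant and during enrichment. Biotype 1A strains are widespread in the environment and can crowd out pathogenic strains such as 4/O:3. They usually lack ail, yet carry genes that a virulence database will report, including invasin and flagellar genes, and often ystB.

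So rare ail alongside several common virulence genes is just what I would expect from a collection dominated by biotype 1A. The 2% rule would then replace a marker for the strains of greatest concern with markers that mostly detect low-risk ones. It would also rest on five or fewer isolates, from an archive that may underrepresent what is on the meat. I cannot be sure of your collection's composition, but I am confident that prevalence alone cannot justify that exchange.

Recommend keeping ail even if it falls below 2%. Before reporting its frequency, run a known ail-positive 4/O:3 genome through the identical pipeline, and assign your isolates to lineages from the existing sequences, so that ail is judged by how well it identifies the pathogenic ones.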